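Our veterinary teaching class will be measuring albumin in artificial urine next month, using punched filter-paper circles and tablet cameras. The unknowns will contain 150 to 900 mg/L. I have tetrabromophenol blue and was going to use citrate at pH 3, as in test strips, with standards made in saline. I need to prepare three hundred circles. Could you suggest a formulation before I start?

Trial pH 4 before committing, since the strip recipe's yellow blank can come with only about a third of the slope on paper. Dry 5 mM dye and the citrate separately. Urine's own buffering can overwhelm 250 mM citrate and inflate readings, so try 500 mM at pH 4, keeping pH 3 as your fallback. Strong buffer sacrifices sensitivity, so use only what the sample demands. Supporting evidence is slim, so compare red-channel calibrations in saline and artificial urine at both pH values, and keep the steepest linear formulation that recovers added albumin correctly.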